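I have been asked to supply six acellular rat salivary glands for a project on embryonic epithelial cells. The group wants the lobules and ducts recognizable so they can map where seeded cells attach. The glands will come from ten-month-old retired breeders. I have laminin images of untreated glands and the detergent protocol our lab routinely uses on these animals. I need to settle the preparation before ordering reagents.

My first question is whether this matrix can stand once it is empty. Soft organs from embryos and newborns can collapse during decellularization, probably because their immature matrix still relies on cells for support. In mouse pancreas processed with NaOH, the remedy is to crosslink the intact tissue with the carbodiimide EDC, at 5 mM for 5 minutes, before anything lyses the cells.

My donors are ten months old, however. Only the cells to be added later are embryonic, and their age has no bearing on how the gland withstands extraction. Crosslinking mature matrix would bring a risk of retaining cell-surface proteins with no clear benefit.

I will therefore run our detergent protocol as written and wash thoroughly before equilibrating the glands in medium. As usual, I will section one scaffold, confirm that nuclei and cytoplasm are gone, and compare its laminin outlines with the untreated images. If it is clean and the ducts and lobules are open, the batch can go for seeding. Our normal reagent order will do.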